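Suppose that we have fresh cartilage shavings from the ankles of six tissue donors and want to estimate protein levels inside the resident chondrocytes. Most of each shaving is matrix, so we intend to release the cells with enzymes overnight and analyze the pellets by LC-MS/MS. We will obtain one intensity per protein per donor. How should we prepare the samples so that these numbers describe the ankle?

A living cell keeps making and destroying proteins throughout its isolation. For a protein of abundance P, write dP/dt = s − kP, where s is the synthesis rate and k is the degradation constant. We want P at dissection, but digestion shifts s and k, and P drifts toward a new balance.

Blocking translation sets s to zero, leaving P(t) = P(0)exp(−kt). Even a two-hour digest then loses three quarters of a protein whose half-life is one hour. Since release takes time, both rates must approach zero before it begins.

Fixation serves that purpose, provided that it is gentle enough to leave the tissue digestible. Thus, treat the fresh shavings with 0.1% paraformaldehyde for 2 hours at 4°C. Wash, then apply 0.1% pronase for 1 hour and 0.1% type I collagenase overnight at 37°C. The released cells still provide some 7,000 quantifiable proteins.

This argument assumes prompt penetration and ignores cleavage at the cell surface. Check it against matched shavings fixed after digestion, which should contain far more HMOX1.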